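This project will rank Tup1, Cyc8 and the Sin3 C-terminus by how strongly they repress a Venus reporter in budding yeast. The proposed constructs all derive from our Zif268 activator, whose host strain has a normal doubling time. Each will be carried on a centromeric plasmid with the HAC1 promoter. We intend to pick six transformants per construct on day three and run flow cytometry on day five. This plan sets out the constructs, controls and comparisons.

**Constructs.** All three domains will be fused to TetR through an SV40 nuclear localisation linker, replacing the proposed Zif268. Activator tolerance does not predict repressor tolerance. With Zif268, the Tup1 and Sin3 fusions may yield nothing to pick even under HAC1, leaving no ranking. Off-target silencing at short sites is the suspected cause, and TetR's longer operator should avoid it. Venus will be driven by a TEF1 promoter carrying four tet operators.

**Growth criterion.** Since the supporting evidence is limited, we will record days to pickable colonies in our final strain beside empty vector. Any construct that stalls will be reported as a growth failure and given no repression score.

**Primary outcome.** Fold repression will equal median fluorescence of the modified reporter alone divided by its median with repressor, after subtracting autofluorescence from both. We expect Sin3 to rank lowest.

**Further checks.** We will inspect each histogram and report the bright fraction, which may reflect plasmid loss. Parallel cultures with 50 µM tetracycline should regain expression throughout.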